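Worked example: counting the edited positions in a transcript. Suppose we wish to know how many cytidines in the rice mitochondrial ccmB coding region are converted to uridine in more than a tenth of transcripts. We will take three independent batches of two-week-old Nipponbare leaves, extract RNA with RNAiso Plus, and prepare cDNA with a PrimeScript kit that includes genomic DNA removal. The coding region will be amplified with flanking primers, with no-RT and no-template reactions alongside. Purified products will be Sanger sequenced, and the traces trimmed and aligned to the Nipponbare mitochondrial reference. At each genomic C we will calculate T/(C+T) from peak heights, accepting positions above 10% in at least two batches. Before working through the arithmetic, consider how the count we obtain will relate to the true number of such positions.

The count could be too high if something other than editing placed a T signal at a genomic C. Reverse transcriptase and polymerase errors do occur, but direct sequencing of a PCR product averages over many templates. A false site would require the same error in over a tenth of the molecules, in two independent batches. With an ordinary input of leaf cDNA, such errors should be orders of magnitude below that level.

Trace artefacts deserve more attention because they can recur at the same position. Dye blobs, poorly resolved ends and spillover from neighbouring peaks can all mimic a minor T. However, background in a clean, trimmed trace is typically a few percent, while most editing sites in plant mitochondrial coding regions give a substantial or dominant T peak. Unequal peak heights could move a site edited at roughly 8–12% across the threshold in either direction, but would not affect the well-edited majority.

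The count could be too low if unedited DNA diluted the cDNA, whether from mitochondria or from mitochondrial insertions in the rice nucleus. It would have to supply half the product to pull a 20% site down to 10%. DNA removal and a blank no-RT reaction make that implausible. Placing the primers outside the coding region also avoids selecting transcripts by their editing state within it.

The count should therefore closely match the true number of positions edited above 10% in these leaves, probably a few dozen for this heavily edited gene, with uncertainty confined to the few near the cutoff. Provided that the trimmed reads cover the whole coding region, the arithmetic can proceed as planned, and any borderline position can be checked on the opposite strand.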